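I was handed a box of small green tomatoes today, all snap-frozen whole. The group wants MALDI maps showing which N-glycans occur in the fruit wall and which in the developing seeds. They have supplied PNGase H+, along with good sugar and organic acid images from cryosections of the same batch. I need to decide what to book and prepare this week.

Those metabolite images tempt me toward the cryostat, but they say nothing about whether glycoproteins stay put and accessible. Unfixed plant sections could leave me with no glycans. I will give trimmed pieces 24 hours in 10% formalin, then embed them in paraffin. My dewaxed, rehydrated sections will get 30 minutes of steaming in citraconic buffer near pH 3. I must dry them unrinsed, keeping them acidic for PNGase H+. Support is slim and other groups' outcomes vary, so I will look for glycans in one tomato before processing the rest.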